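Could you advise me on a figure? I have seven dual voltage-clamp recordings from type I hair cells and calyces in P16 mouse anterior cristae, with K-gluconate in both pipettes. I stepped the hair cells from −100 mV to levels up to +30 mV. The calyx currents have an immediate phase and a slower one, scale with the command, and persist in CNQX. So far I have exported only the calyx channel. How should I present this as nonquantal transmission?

Export the unsubtracted hair cell channel first. An unsealed K-gluconate pipette can eject K+ during depolarization, generating both phases even in CNQX.

1. For every sweep you intend to use, require presynaptic membrane capacity transients, nonlinear activation and tails. Reject those with no transients and a straight current-voltage line through the origin.
2. Compare the calyx's on and off jumps. Symmetry suggests ejection.
3. Fit its relaxation after its own +10 mV step. A time constant within roughly 10% of the evoked one also suggests ejection.

Show both channels together. Wherever the presynaptic record is missing, make no transmission claim.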